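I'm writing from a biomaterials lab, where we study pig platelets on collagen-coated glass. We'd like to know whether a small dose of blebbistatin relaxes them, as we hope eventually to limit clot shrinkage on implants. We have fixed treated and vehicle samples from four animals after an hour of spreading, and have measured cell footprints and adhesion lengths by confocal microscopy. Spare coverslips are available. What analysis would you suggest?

Mildly inhibited platelets keep nearly normal adhesion lengths while their adhesions and actin bundles become more loosely packed. Your current measurements could therefore miss relaxation. Use STORM to find vinculin nanoclusters within adhesions, recording area and localisations divided by area. Expect expansion and lower density. Use STED for background-subtracted phalloidin intensity divided by bundle width, and for myosin IIA cluster intensity. Both should decline. Label and image each pig's samples identically. Support is limited and comes from fibrinogen, so validate your species and coating with 3 µM blebbistatin and micropost force measurements.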